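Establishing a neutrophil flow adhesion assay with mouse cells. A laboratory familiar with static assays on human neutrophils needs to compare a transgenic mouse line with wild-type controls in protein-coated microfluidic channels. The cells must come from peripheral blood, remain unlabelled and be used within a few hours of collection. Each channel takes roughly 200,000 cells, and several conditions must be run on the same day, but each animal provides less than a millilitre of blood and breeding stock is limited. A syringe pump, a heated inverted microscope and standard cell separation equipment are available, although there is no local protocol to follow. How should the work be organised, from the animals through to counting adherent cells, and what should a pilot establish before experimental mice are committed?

The most practical design uses pooled terminal blood and immunomagnetic negative selection, with both genotypes processed together. Expect roughly 100,000 to 300,000 neutrophils per untreated mouse, or about one channel per animal. Four conditions therefore need four to six age- and sex-matched mice per genotype, ideally littermates. Each pool is one biological replicate, so plan at least three independent days.

Mouse neutrophils often carry bound platelets that lower recovery, so depleting donor platelets may roughly halve the mice needed. Unless the phenotype involves platelets, pilot anti-GPIbα antibody, with ethics approval, at about 2 µg/g intravenously the day before bleeding. Depleted mice bleed easily, and lines expressing human FcγRIIA risk shock or thrombosis.

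Collect by cardiac puncture under terminal anaesthesia into EDTA, lyse with ammonium chloride, and separate in calcium-free buffer using a kit validated for mouse blood. Human density gradient methods transfer poorly. Check a spare aliquot for Ly6G and viability. Just before each run, resuspend at one to two million per mL in HBSS with calcium, magnesium, HEPES and 0.1% BSA, and warm for five to ten minutes.

Coat channels overnight at 4°C with mouse P- or E-selectin at about 2 to 5 µg/mL, ICAM-1 at 5 to 10 µg/mL and CXCL1 at about 10 µg/mL, then block with casein or BSA. Withdraw from a small inlet reservoir, because tubing can swallow the entire sample. Perfuse at 1 dyn/cm² and 37°C for about five minutes, choosing channels small enough for 100 to 200 µL to last. Record in phase contrast, rinse at the same shear, and count five or more preset fields blind to genotype. Score rolling separately from arrest, defined as remaining stationary for 30 seconds, and alternate the genotype running order.

The pilot should establish yield per mouse, purity near 90%, viability near 95%, variation between channels and how long the cells remain responsive. It should also show minimal binding to blocked channels and submaximal, chemokine-dependent arrest that CD18 blockade inhibits. The gain from depletion is uncertain, so compare with isotype-treated donors and adopt it for both genotypes only if platelets fall by over 90% and recovery improves without altering CD62L, CD11b or adhesion. Work out the fluidics with marrow cells from surplus wild types, then confirm with blood, and check the transgenic neutrophil count from a small tail sample. If yields fall short, use narrower channels or perfuse heparinised whole blood, accepting less certain cell identification.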